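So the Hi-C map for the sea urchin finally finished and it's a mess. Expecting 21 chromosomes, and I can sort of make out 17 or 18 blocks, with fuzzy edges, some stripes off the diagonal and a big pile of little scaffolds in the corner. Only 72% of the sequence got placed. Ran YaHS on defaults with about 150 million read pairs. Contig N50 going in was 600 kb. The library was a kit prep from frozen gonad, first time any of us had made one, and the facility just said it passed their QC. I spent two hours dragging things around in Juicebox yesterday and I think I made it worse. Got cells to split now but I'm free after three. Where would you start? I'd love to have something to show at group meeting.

I'd pause Juicebox and check the inputs. My first suspect is uncollapsed haplotypes, since urchins are very heterozygous, followed by a weak library.

1. Start BUSCO before splitting your cells. Duplication above roughly 5%, an oversized assembly or a half-depth coverage peak suggests haplotigs. Run purge_dups, remap and rerun YaHS.
2. Run pairtools stats on the Hi-C alignments, since facility QC may only cover size and concentration. Within large contigs, you want roughly 20% or more of unique pairs spanning over 10 kb. A few percent means remaking the library, ideally from fresh tissue.
3. If both pass, check the mapping rate, especially if the gonad came from another animal, and try YaHS with --no-contig-ec in case it's overbreaking contigs.

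For group meeting, show the unedited map alongside those numbers. Emerging chromosome blocks are respectable progress.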